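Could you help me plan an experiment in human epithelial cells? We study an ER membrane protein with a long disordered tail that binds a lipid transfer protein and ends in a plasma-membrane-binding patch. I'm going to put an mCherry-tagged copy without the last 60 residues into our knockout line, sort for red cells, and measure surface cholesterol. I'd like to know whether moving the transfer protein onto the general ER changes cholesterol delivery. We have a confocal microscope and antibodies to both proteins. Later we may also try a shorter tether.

Make confocal inspection of the shortened protein your first experiment. Removing a tether's plasma membrane anchor can leave it mislocalized and looking aggregated, and sorting for red cells won't reveal that. A cholesterol change could then reflect loss of functional protein. This has been seen with a yeast tether, with results that differ among labs, so check it directly in your line.

1. Build the full-length protein, the truncation, and the truncation ending in a CAAX motif that targets the plasma membrane. Keep the tag the same and expression near native levels. The CAAX version asks whether reattachment corrects any mislocalization. It isn't a way to send the partner to the general ER.

2. Image several independent cell populations for each construct, with an ER marker and matched settings. Give this step the most care. The truncation should follow the ER evenly, including the nuclear envelope.

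3. If it does, confirm by immunoblot that it is intact. Then stain for the transfer protein to see whether it is recruited there, using a version of the tether that cannot bind it as the negative control.

4. If it is clumped, faint or in another compartment, redesign it. Try another tag or cut point first, or graft the partner-binding region onto a different ER protein. These options are untested, so repeat steps 2 and 3 for each. Make several graft positions, as a site close to the membrane can recruit poorly.

5. For your later, shorter tether, delete within the tail and retain both anchors and the binding region. Compare a few linker lengths, since the binding region alone may be too short.

6. Measure cholesterol as a separate test of function, comparing your chosen construct with the full-length rescue, the binding mutant and the knockout.

Ascribe a difference in cholesterol to relocation when the construct is intact, occupies the general ER and recruits the transfer protein there. If any of these fails, return to step 4.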